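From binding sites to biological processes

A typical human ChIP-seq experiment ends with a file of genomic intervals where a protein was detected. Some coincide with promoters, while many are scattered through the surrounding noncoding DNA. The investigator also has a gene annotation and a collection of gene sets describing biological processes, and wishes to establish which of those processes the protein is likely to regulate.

Build a map that gives every genomic position a gene, applying three rules in order.

1. Positions within 5 kb of a transcription start site belong to the nearest gene.
2. Positions in linked enhancers belong to all supported targets. Define enhancers from DNase and CAGE data pooled across cell types, and combine links from direct ChIA-PET contacts, CAGE correlations and DNase correlations. Retain the original boundaries, since extension to 1 kb is more often harmful than useful.
3. All other positions belong to the gene with the nearest start site.

The second rule recovers targets that distance alone overlooks, but its advantage depends on the third. Known links cover only part of distal regulation, and an analysis confined to them loses too much signal to improve on simple nearest-gene assignment.

Place the peaks on this map and use a test that corrects for assigned sequence length, such as Poly-Enrich. The improvement is greatest when distal peaks are analyzed separately. Broad coverage also admits more false links, so claims about particular targets require stronger evidence from the relevant cells.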